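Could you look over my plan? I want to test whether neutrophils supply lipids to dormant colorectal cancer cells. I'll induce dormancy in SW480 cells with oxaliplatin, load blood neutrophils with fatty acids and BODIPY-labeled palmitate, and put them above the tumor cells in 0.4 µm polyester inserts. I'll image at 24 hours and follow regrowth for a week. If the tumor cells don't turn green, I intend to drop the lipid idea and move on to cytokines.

Your green signal will arise only if label leaves the neutrophils, crosses the polyester, and builds up in the tumor cells. Dark cells therefore don't show that nothing was released. Dormant colorectal cancer cells can become fluorescent in medium from labeled, lipid-laden neutrophils yet show no transfer across a 0.4 µm insert. The evidence goes no further than qualitative fluorescence in this one combination, but it is the combination you are using.

The essential addition is unfiltered conditioned medium. Wash the loaded neutrophils, keep the last wash, and incubate them in fresh medium. Collect that medium, check their viability, and apply it to dormant cells alongside your inserts. Score fluorescence separately from regrowth, because reactivation may occur across an insert without detectable lipid transfer.

If the two formats disagree, divide one batch of medium and pass half through 0.4 µm polyester. Apply both halves at the same volume for the same time. In parallel, test the last wash and both filtered and unfiltered probe-only medium. Try larger-pore inserts as well.

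If the wash labels cells, fix carryover first, though a clean wash still allows for later leakage. If the probe-only medium loses signal on filtration, suspect adsorption or dye aggregates. If nothing loses signal, investigate dose and timing. If only neutrophil medium loses signal, the membrane is retaining labeled material, which could be vesicles, droplets, debris or adsorbed lipid. In every case, confirm with isotope-labeled fatty acid.

Why would the formats disagree? Nobody knows yet. The lipid might travel in microvesicles or droplets too big for the pores. The medium might simply deliver more label, while the insert setup dilutes or adsorbs it. Or short-lived neutrophils might release dye and debris, in which case the medium is what misleads you.

Keep the lipid idea until you have tested unfiltered medium, and pursue it if the controls and isotope support transfer.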